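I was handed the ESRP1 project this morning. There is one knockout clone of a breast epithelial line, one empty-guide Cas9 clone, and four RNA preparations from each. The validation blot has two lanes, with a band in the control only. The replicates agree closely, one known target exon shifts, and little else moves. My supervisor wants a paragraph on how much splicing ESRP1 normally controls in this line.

The question is about normal cells, and I have no parental lane. My control went through selection and could have kept a band while losing most of its ESRP1. In that case I am comparing a little protein with none. The shifted exon might just need very little, and my replicates would agree anyway because they come from the same clone.

So my first job is to thaw the parental line and grow it alongside the knockout and any sibling controls. I will run them on one blot with full, half, quarter and eighth loads of parental lysate and a loading marker. Then I will compare inclusion fractions at several known targets in parental cells, the knockout and a control near the parental level.

If parental splicing differs from both original clones, I will add ESRP1 back in steps to separate dosage from other clonal changes. I do not know how common weak controls are, and compensation is also plausible, so I will deplete it acutely in parental cells too.

For now I will write that few events differed between these clones and that a wider role at parental levels remains possible.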